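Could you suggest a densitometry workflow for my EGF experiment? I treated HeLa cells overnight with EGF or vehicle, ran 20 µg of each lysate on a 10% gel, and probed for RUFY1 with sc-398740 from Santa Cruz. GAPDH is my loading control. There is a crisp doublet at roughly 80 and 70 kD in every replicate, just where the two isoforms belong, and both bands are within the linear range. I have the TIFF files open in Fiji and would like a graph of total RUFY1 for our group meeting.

Measure just the upper band, and label your graph "long-isoform RUFY1". When RUFY1 is knocked down in HeLa, sc-398740 loses its 80 kD signal but keeps the one at 70 kD. The lower band is therefore a cross-reaction, however crisp, linear and well placed it looks.

Boxing the doublet could hide much of an EGF effect. If an unchanging band makes up a fraction f of the summed vehicle signal, you observe (1 − f) × true fold change + f. With equally bright bands, a threefold induction would look twofold.

Here is how I would proceed.

1. Look for a clear gap between the bands. If there is none, repeat the gel and run it further.
2. In Fiji, make sure bands have higher pixel values than their surroundings. Draw a rectangle around each 80 kD band and record its area and mean.
3. Take the background from an empty patch in the same lane. Just above the band is usually safer, since a box below it may catch the 70 kD signal.
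4. Subtract the background mean from the band mean and multiply by the band area. Repeat for GAPDH.
5. Divide RUFY1 by GAPDH lane by lane, then divide every ratio by the average vehicle ratio from that blot.
6. Before publishing, run control HeLa lysate next to a knockdown that targets every isoform, and reuse your rectangles. Your measured value should collapse while the lower band stays. A large remainder points to weak depletion or unrelated signal inside the rectangle.

That last step is worthwhile because the finding comes from a single study in HeLa, and your lot could differ. The cross-reacting protein was not identified, and it may cover a small amount of real short isoform. HeLa makes mostly the long form, so your graph will be informative, but a true total needs an antibody shown by depletion to detect both forms.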